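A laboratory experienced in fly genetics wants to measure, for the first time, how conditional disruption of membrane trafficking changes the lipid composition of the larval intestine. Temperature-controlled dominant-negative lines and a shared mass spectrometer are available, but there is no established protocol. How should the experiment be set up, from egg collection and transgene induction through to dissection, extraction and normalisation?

I'd run LC-MS lipidomics on midguts from tightly staged feeding larvae after only a few hours of induction, starting with a pilot to set timing and input. Assuming GAL80ts control, use an enterocyte driver such as Myo1A-GAL4. Timing matters because dominant-negative dynamin impairs lipid export and builds up droplets within 3 to 6 hours, but they are strongly reduced by 24, possibly because uptake fails too. A late harvest could miss or reverse the effect. That window applies to second instars and may shift with stage or diet, so pilot each line.

- Collect eggs for four hours at 25°C, move them to 18°C, and transfer 50 hatchlings per vial. Use one food batch, since diet strongly shapes gut lipids.
- Rear almost to harvest stage (roughly six days after laying for early third instars), then move larvae onto prewarmed food at 29°C. Pilot 0, 3, 6, 9, 12 and 24 hours with Nile red, and choose the earliest point with a strong droplet change or trafficking defect, intact epithelium and normal feeding on dyed food. For dynamin, default to 6 hours. Stagger shifts so every pool gets equal induction. Directly temperature-sensitive shibire acts within minutes at about 32°C, so needs its own shorter time course.
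- Shift driver-only and UAS-only controls alongside, and include uninduced siblings. The shifted controls are the key comparison because temperature itself remodels membranes.
- Dissect in cold PBS at a fixed time of day, removing fat body, Malpighian tubules and the peritrophic matrix with its food. Rinse, freeze on dry ice within about 15 minutes, and store at −80°C. Aim for five independent pools per condition, testing 5, 10 and 20 guts first.
- Homogenise cold, reserve an aliquot for protein, and add class-matched internal standards before extraction. Use MTBE, methanol and water at 10:3:2.5 in glass, collect the upper phase, dry under nitrogen, and redissolve in the facility's solvent.
- Run reversed-phase LC-MS in both polarities, in random order, with extraction blanks, a food sample and pooled quality controls every eight or so injections.

Quantify against the standards, then normalise to total phospholipid, checking against protein in case membrane content changes. Mole percent of total lipid can mislead, because a rise in triglyceride makes everything else appear to fall. Treat each pool as one replicate and correct for multiple testing.

Agree the standards with the facility beforehand, as mammalian mixes miss ceramide phosphoethanolamine and the shorter fly sphingoid bases. Stain a few sibling guts at harvest too, to confirm the phenotype and because pooling hides regional changes.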